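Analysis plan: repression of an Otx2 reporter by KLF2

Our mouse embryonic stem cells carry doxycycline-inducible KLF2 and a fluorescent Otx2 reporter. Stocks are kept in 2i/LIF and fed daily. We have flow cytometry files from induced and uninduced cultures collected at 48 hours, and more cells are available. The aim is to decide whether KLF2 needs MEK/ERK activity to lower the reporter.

The deciding comparison will be serum/LIF with and without 1 µM PD0325901, after two passages of adaptation. Our 2i files cannot establish independence, because CHIR99021 lets phosphorylated ERK (pERK) return from about 8 hours after feeding, whereas PD0325901 alone sustains suppression. Since laboratories' findings differ, we will blot pERK and total ERK across all 48 hours in each medium.

After confirming induction, we will calculate repression as 1 − (induced/uninduced) from background-subtracted medians of three biological replicates. Repression retained in 2i but lost with PD0325901 alone will indicate dependence. Independence will require repression under continuously verified suppression.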